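How much does a negative result owe to the strength of the test? Small pressure gradients usually suppress pumping in short lengths of rat lymph vessel, while healthy longer ones carry on. Their extra resistance probably reduces flow below what the lining responds to.

Biochemists meet something similar when they measure one proteasome subunit's contribution by blocking it with a drug. One proteasome subtype needs more drug, possibly because a neighbouring subunit alters the site. At the minimal dose, its surviving activity is credited to something else. The mechanisms differ, but each test mistakes a higher requirement for a missing property.

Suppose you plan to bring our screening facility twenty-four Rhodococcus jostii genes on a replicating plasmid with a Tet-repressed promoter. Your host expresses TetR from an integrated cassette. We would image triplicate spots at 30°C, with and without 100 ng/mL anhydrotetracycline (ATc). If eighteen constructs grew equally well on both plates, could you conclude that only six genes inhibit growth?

Every candidate would receive the same push, although each has its own tipping point, and those left short would look unaffected. Induced expression here corresponds to the gradient or drug dose. Some of your eighteen could resemble the long vessels or the stubborn subtype, so six would be a minimum.

A drug dose can simply be raised, but induction has a ceiling. In the related mycobacteria, repression can survive ATc treatment and conceal inhibitors, even with more inducer or less TetR. We suspect this could happen in Rhodococcus too.

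Please therefore supply the parent strain without the cassette. We will electroporate equal DNA from every construct into both hosts, with empty vector, a known inhibitor and a no-DNA control. An overlooked inhibitor should lose colonies only in the parent. Mycobacterial inhibitors lose at least a thousandfold, so we start with a hundredfold cutoff and adjust for your replicate scatter. We report a gene as non-inhibitory at the expression achieved only when both assays are negative.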